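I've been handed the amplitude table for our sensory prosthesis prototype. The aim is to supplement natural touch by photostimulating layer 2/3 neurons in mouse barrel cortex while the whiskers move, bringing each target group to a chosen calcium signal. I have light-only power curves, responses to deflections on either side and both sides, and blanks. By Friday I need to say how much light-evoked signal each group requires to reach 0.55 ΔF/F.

First I must split the table by tuning, because cells well driven by contralateral touch should need no extra light to offset inhibition. Their light and touch responses roughly add. If touch supplies 0.20, I should request 0.35 from the laser.

Untuned and ipsilateral-preferring cells are where I expect to lose about 0.1. Their required light response is 0.55 minus the touch response plus 0.1, so a silent group needs 0.65. Giving everyone that allowance would push the driven cells past the goal, and omitting it would leave the rest short.

I'll sort cells on reserved trials, taking preference from the ROC area between sides and responsiveness from twice the touch-versus-blank area minus one.

Can I trust the allowance as I change power? Not yet. The evidence is slim, and the loss might scale with the light response. I'll interleave touch, light, both and neither at my proposed settings, then replace 0.1 with each group's summed response minus its combined response. Even then, matching fluorescence won't guarantee matching spike counts.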